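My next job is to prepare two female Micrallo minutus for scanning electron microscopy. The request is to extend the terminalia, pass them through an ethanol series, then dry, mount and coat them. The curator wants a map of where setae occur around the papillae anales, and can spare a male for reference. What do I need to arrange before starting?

The micrographs will come last, and that is too late for part of this map. These females have a pouch on each side of the papillae anales. If one is packed with loose setae, most will be gone once I extend the final segment. Higher resolution cannot show material that is lying back in the dish, so I need a light microscope and camera at the bench from the start.

First, I'll set out separate dishes and tools for the male. Otherwise I couldn't trust any resemblance between his setae and those I recover. I'll also label a left and a right vial for each female.

Second, I'll inspect and photograph both sides while the tip is retracted. Brushing, squeezing and flushing can wait, which is easy and might spare some contents.

Third, if I see lodged setae, I'll handle the preparation in fluid without extending it, repeat the views and count anything shed.

Fourth, I'll extend slowly while watching, collect the setae from each side as they appear, count them and take the same views again. These three sets of pictures will tell me when material leaves. For the second female, I'll try to get my best images just ahead of that point. I'll also look through each ethanol bath before discarding it.

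Fifth, I'll mount some recovered setae on their own labeled stubs and compare their length, thickness and shape with the male's and with attached female setae. Wherever the pouch lining is exposed, I'll search for sockets, which would suggest that setae grew there.

Finally, I'll examine both pouches, remembering that they are structurally symmetrical even if only one is filled.

I'll give the curator a map with two layers: attached setae from the electron micrographs, and loose contents from the early light photographs.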